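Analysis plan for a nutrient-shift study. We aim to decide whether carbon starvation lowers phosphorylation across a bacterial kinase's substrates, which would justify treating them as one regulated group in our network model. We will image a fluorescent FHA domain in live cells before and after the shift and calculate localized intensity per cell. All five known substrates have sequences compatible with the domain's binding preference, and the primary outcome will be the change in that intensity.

Compatible motifs do not justify pooling the substrates. In pneumococcus, an apparently general FHA reporter depends on one protein, residues outside the motif contribute, and motif exchange weakens recruitment without redirecting it.

We will therefore first replace each substrate's phosphoacceptor threonines with alanine, one protein per strain, confirm by anti-phosphothreonine blot that the rest remain phosphorylated, and image alongside wild type. A dominant site will show itself by taking most or all localized signal with it. We will attribute the starvation response to that site alone, and measure the other four by blot before grouping them.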